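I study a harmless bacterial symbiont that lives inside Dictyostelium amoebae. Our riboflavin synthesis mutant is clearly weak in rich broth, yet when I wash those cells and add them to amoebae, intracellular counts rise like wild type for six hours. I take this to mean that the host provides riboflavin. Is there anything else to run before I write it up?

Yes, repeat it with depleted bacteria. Flavins acquired in broth survive washing and are reused, so a pool inadequate for broth might still support hours of intracellular multiplication.

Pre-grow both strains in defined medium with riboflavin low enough to limit mutant yield without harming viability, alongside amply supplemented cultures. Assay each with and without separately titrated riboflavin add-back. Count doublings from after entry, and sample for longer.

If only the depleted mutant falters and riboflavin restores it, carryover probably explains your result. Pursue host supply if it keeps pace over many generations.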